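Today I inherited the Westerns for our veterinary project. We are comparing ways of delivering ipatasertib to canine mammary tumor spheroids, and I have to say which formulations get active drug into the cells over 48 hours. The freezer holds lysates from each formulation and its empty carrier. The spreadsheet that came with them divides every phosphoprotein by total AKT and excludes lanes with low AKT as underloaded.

Before using that sheet, I need to ask whether AKT stays constant. Ipatasertib competes with ATP, and long exposure to that class can reduce AKT protein. I could end up excluding the best formulation. Dividing pS6 by a shrinking AKT signal would also hide inhibition.

I don't know whether dog spheroids lose AKT, so I'll run three independent pilots with free drug at our dose for 48 hours, with replicate vehicles and viability measurements. Those will also tell me where pAKT goes. Up is likeliest, but down is possible.

I'll judge loading from a total protein stain and rewrite the formula for every band as (band/stain for the formulation)/(band/stain for its empty carrier). AKT gets its own results column.

Delivery will count as successful when pS6 falls, pGSK3β agrees and loading is even. Low AKT won't disqualify a sample, and neither will unchanged AKT. I'll choose thresholds that pass the free drug and fail comparisons between vehicles, then write them down before thawing the formulation lysates.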